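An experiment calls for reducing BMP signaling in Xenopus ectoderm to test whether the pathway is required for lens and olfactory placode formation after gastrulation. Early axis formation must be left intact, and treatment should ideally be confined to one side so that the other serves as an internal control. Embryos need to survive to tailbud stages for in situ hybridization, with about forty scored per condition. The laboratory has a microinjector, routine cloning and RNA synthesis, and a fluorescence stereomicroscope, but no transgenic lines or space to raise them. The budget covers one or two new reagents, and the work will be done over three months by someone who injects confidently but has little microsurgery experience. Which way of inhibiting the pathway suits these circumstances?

I'd use a dexamethasone-inducible Smad7, made by fusing it to the glucocorticoid receptor ligand-binding domain. Injection confines it to one side, and hormone sets the timing, without surgery or transgenics. Request or clone the construct in the first month.

Inject RNA with a lineage tracer animally into one cell at the two-cell stage, titrating roughly 50 to 500 pg. Choose a dose that leaves uninduced embryos normal, since these fusions can leak. Add 10 µM dexamethasone at stage 12.5 to 13 and maintain it until fixation. Inject about eighty per condition, and sort by labeled side beforehand, because GFP fluorescence won't survive the in situ.

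Include injected embryos without hormone and tracer-only embryos with it. Confirm reduced phospho-Smad1 or msx1, then score six1 at neurula stages, and foxe3, a crystallin and ebf2 at tailbud. Check rax too, since lens loss can follow a defective optic vesicle.

Smad7 also inhibits activin and Nodal signaling, so buy LDN193189 as your second reagent and confirm the result by bathing embryos from stage 13, titrating around 1 to 20 µM. It sacrifices the internal control but is also your fallback if the fusion leaks. Noggin beads are more selective and local but take surgical practice, while ordinary noggin or dominant negative receptor RNA acts too early.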